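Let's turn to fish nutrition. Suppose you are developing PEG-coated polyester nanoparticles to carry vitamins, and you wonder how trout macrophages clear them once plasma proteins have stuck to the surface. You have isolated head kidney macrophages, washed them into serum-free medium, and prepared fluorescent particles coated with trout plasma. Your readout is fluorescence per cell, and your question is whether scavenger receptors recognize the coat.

Most of you would add fucoidan and look for less uptake. Yet in serum-free mouse RAW 264.7 cells, saturating fucoidan can increase uptake of bare polymersomes, potentially hiding blockade. Whether trout cells do this with your material is uncertain, so test bare particles too. Subtract background, divide the fucoidan median by the vehicle median for each particle type, and compare those ratios. If bare uptake increases and coated uptake falls, that supports recognition. If bare uptake increases and coated uptake doesn't budge, you cannot rule the receptors out.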